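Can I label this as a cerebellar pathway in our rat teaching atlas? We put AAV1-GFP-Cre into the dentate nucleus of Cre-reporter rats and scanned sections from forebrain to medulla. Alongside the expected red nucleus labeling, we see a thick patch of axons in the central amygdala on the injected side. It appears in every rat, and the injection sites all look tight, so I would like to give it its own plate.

**Best answer:** Caption it as unresolved for now. Even tight injections can infect the parabrachial nucleus, which innervates the amygdala, and the same leak can recur in every animal. The likely conduit is the superior cerebellar peduncle. Evidence is limited and comes from mice, but rats share this anatomy.

Rescan the whole ipsilateral parabrachial nucleus, dentate and ventrolateral thalamus using one exposure. Parabrachial GFP resembling the injection core suggests infection, whereas dim nuclei resembling thalamus suggest synaptic transfer. Discard substantially infected brains, and require retrograde confirmation from the amygdala before calling the pathway cerebellar.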